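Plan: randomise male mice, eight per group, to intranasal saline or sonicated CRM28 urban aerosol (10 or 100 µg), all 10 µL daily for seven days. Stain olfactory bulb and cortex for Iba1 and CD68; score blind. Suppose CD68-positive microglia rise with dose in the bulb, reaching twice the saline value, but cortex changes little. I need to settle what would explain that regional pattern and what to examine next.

I start with the dust in the tube. Sonication disperses it and releases soluble metals, salts and any endotoxin, while coarse grains can settle and stay behind. Of the 10 µL delivered, some is sneezed out, swallowed or inhaled, and mucus clears much of the rest. Only a fraction reaches olfactory epithelium. From there, solutes and the finest particles could follow olfactory nerves to the bulb, with much less travelling onward to cortex. Material absorbed through lung or gut could cause systemic inflammation, but I would expect a more widespread response from that.

The larger grains remain in the nose, where they could inflame the epithelium and injure sensory neurons. Those neurons terminate in the bulb, so microglia clearing their axons could gain CD68 without any particle entering the brain. That could plausibly account for the whole doubling.

Could handling and instillation be responsible instead? They might raise the baseline, but every group gets the same volume and schedule, so they cannot readily generate a dose trend.

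Finally, tissue becomes a count. Dissection can leave the outer nerve layer behind, and Iba1 and CD68 also label recruited macrophages. Existing microglia can cross the staining threshold too, so twice the positive cells need not mean twice as many microglia. This affects the description more than the regional finding.

My reading is a real, dose-related phagocytic response in the bulb, best explained by its direct connection to the exposed nose, with particle entry unproven. I would next examine nasal sections for inflammation and olfactory marker protein loss, and map CD68 by bulb layer with TMEM119 or P2RY12. Epithelial damage with mainly nerve-layer and glomerular staining would favour axonal injury. I would also measure dust-associated metals in perfused bulb and cortex, then compare washed particles with particle-free leachate, since metals alone cannot prove that intact particles arrived.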